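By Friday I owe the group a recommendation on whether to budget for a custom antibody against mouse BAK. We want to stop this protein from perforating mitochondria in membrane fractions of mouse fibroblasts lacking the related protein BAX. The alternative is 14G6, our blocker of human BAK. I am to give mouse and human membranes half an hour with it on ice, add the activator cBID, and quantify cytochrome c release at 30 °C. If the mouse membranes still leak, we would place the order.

The half hour on ice is what catches my eye. That is enough for 14G6 to block human BAK in fibroblast membranes, but mouse BAK in such membranes needs pre-incubation at 30 °C to be bound and blocked efficiently. We could spend months replacing an antibody that does the job.

So the purchase has to rest on a warm test. I'll hold the mouse membranes with 14G6 at 30 °C and only afterward add cBID. My opening conditions will be those of the ice method, 5 µg in 50 µL for 30 minutes. Cold samples and human samples can run beside them. Each temperature gets tubes missing antibody, missing cBID and missing both, so that I can measure protection against equally warmed membranes and spot leakage from warming alone.

I can't assume that an efficient block is an absolute one, so I'll report the remaining release too. My recommendation is to hold the order and use 14G6 with the warm step, provided that remainder is low enough for our experiments.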